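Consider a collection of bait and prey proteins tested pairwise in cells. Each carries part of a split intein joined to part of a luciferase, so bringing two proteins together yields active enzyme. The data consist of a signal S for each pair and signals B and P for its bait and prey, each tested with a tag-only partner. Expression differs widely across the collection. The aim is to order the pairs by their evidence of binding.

Begin with two proteins that do not bind. Their tags still meet by chance, more often when the proteins are abundant. If B and P tracked concentration exactly and simple mass action held, background would be proportional to B × P. Cells need not meet those assumptions, so leave the exponent free:

background = k(B × P)^β.

Let binding multiply this background by a factor F. Simple division then gives

S/(B × P) = Fk(B × P)^(β − 1).

Expression cancels only when β is one. If β were two-thirds, a thousandfold increase in the product would lower the ratio tenfold with F unchanged. Division would trade a preference for abundant proteins for a preference for scarce ones. The exponent therefore has to be measured.

For non-binders F is one, and taking base-ten logarithms, with α = log k, gives

log S = α + β·log(B × P).

This line determines the procedure.

1. Assemble dozens of pairs unlikely to bind, covering the candidates' range of products. Include unrelated partners if the collection shares a pathway.
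2. Measure them together with the candidates, known binders and all tag-only controls, so that the same coefficients apply.
3. Estimate α and β from the negatives alone, because true binders would pull the line upward.
4. Solve for log F = log S − α − β·log(B × P), and rank in descending order. Zero is expected background, and one is ten times background.
5. Cut at the negatives' 95th percentile for roughly 95% specificity.

The power law is an empirical assumption with limited testing. Confirm that negatives, including some withheld from fitting, give a narrow, flat band of scores against log(B × P), and flag candidates beyond that range. Use the controls to compare raw, divided and fitted scores by ROC area and sensitivity at high specificity. Finally, F also depends on tag geometry, so a low score cannot exclude binding.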